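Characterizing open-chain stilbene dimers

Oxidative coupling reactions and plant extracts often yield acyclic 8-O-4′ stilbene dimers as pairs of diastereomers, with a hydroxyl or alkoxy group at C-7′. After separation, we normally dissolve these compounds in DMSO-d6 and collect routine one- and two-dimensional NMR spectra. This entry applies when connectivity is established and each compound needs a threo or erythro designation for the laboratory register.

A quick reading of the H-7′/H-8′ coupling can put an erythro compound in the register as threo. In this solvent, neither couplings nor ROE correlations distinguish the isomers, whether they are alcohols or ethers.

1. Acquire matched carbon spectra for a pair with the same C-7′ substituent, because solvent and substituent effects can exceed the stereochemical difference.

2. Trace C-7′ and C-8′ through HSQC and HMBC, because alcohols and ethers show them in opposite order.

3. Enter the member with both carbons downfield as provisionally threo. This is the deciding step, since threo typically runs 0.5–1 ppm higher.

4. Repeat the proton spectra of at least one alcohol pair in acetone-d6, because so small an offset needs support. Threo should show approximately 7 Hz, about 1 Hz above erythro. Use H-8′ to avoid hydroxyl splitting.

5. Flag lone isomers and conflicting results as tentative, because they lack a consistent comparison.

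The acetone check has little evidence behind it and none for ethers. Verify a known pair before extending this procedure to cyclized dimers or other neolignans.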